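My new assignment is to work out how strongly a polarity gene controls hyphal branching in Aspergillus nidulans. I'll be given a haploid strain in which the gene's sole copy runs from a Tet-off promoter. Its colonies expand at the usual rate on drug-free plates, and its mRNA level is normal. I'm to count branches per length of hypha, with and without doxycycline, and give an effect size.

No copy of this gene remains under its own promoter. That means my drug-free hyphae could already be partial mutants, in which case doxycycline would reveal only the remainder of the effect.

The colony and mRNA checks can't settle this. Candida albicans with its single remaining ARF2 allele under Tet-off passes both, yet its untreated cells are oversized and poor at making hyphae. That is just one gene in a diploid, so I need to find out whether anything similar applies to my haploid mould.

I'll request the wild-type parent and make an add-back by integrating the gene, with its own promoter and terminator, into the conditional strain. Then I'll count branches in all three, with and without drug, and look at the drug-free counts first.

If my strain branches like its parent, it is a fair control. If it differs and the add-back doesn't correct it, I'll check the strain and constructs. If the add-back does correct it, I'll include that gap in the gene's effect and report both conditions relative to the parent.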